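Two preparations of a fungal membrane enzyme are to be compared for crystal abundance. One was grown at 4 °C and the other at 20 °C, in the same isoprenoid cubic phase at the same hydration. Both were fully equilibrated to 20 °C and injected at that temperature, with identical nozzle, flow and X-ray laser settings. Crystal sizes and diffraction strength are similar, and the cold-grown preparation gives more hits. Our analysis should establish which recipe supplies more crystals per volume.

The natural first step is to read more hits as more crystals, and that is appropriate here. It can mislead when a cubic phase is injected cold, because a stiffened stream may widen and form lumps that lengthen the beam path. These samples were delivered at one temperature, so that cause is absent. We will convert each hit fraction H to crystals per shot, λ = −ln(1 − H), report the ratio of the two values as relative concentration, and estimate uncertainty from variation between blocks of frames.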